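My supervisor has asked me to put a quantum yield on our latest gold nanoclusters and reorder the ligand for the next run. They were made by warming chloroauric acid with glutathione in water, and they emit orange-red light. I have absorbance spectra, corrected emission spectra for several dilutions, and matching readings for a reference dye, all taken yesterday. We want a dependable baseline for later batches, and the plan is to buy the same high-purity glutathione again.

Is there any reason to distrust the cleanest reagent here? There can be when clusters are grown in serum albumin. That protein normally carries fatty acids, which modestly increase emission, so a defatted grade gives up some brightness. In that case I would choose pure, non-defatted protein or add six palmitic acids to each defatted molecule.

These clusters are made with glutathione, however. It is a small peptide with no fatty acid binding pockets, and the preparation contains no albumin. Purifying it strips away no helpful bound lipid, so I have nothing to restore. I'll reorder the same grade and keep the recipe.

For the yield, I'll do the ordinary relative calculation, QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². I is the integrated emission, A the absorbance at the excitation wavelength, n the solvent's refractive index, and r identifies the dye. I'll use dilutions with absorbance below about 0.1 and confirm that emission scales with absorbance. Then I'll report the value along with the reference, excitation wavelength and sample age.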